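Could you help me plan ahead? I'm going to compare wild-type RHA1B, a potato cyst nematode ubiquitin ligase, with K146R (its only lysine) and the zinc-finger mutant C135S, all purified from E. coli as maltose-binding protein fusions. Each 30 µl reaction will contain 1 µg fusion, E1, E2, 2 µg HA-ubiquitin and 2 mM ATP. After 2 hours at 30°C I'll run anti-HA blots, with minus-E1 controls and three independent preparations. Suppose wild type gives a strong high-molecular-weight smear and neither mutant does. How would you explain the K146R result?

The detail that stands out is that K146 is the only lysine in RHA1B. This assay largely reports self-ubiquitination, so an active enzyme could look dead if you had removed its only attachment site. For that to explain the missing smear, though, the reaction would have to lack other usable acceptors, and yours has plenty. Maltose-binding protein carries more than thirty lysines, many of them exposed, and sits tethered to the ligase, where it commonly accepts ubiquitin in these assays. Ubiquitin also has seven lysines of its own, and an anti-HA blot detects chains whether they are on RHA1B, on the tag or unattached. An active K146R fusion should therefore still give a smear after two hours.

I would read your result as showing that K146R has lost most or all of its ligase activity with this E2, and that K146 matters for the function of the enzyme itself. A wild-type smear that disappears without E1 and with C135S establishes that the signal needs both the ubiquitination cascade and an intact RING domain. Seeing the same pattern in three independent preparations makes a bad batch unlikely.

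The likeliest explanation lies in the position of the residue. K146 is only eleven residues from the zinc-binding C135, placing it in or beside the RING domain, which binds the ubiquitin-loaded E2 and holds it in the conformation that favours transfer. Arginine keeps the positive charge, but its larger guanidinium group has different hydrogen-bonding geometry, so it could disturb the local fold or the productive contact with the E2. The blot won't distinguish those mechanisms, but either is a real loss of activity.

You can run the comparison as planned and, if it comes out this way, report that K146R, like C135S, abolishes detectable E3 activity in vitro.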